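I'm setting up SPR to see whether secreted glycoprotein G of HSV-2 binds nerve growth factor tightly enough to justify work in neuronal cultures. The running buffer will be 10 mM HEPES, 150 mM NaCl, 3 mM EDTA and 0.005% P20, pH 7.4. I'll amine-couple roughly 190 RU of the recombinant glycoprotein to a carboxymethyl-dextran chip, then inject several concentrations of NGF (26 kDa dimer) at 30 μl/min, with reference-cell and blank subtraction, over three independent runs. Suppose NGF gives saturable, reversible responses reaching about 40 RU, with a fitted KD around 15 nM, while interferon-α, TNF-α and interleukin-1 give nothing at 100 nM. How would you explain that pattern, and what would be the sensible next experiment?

Let's start with what this method assumes: the protein survives coupling, and the analyte prefers it to the matrix. Amine coupling could mask some sites or create sticky ones. But masking mainly lowers capacity, and damaged protein tends to give poorly saturating, poorly reversible binding. If we take the glycoprotein as roughly 50–100 kDa, 190 RU could bind about 50–100 RU of NGF dimer at one-to-one. Our 40 RU fits a partly active surface well.

We should also consider charge, because NGF is basic, the dextran is acidic, and the three cytokines are not matched for charge. However, we have physiological salt, reference subtraction and a sparse surface. General electrostatic sticking is unlikely to survive all that and plateau at a sensible stoichiometry with nanomolar affinity. The dimer might bridge two glycoproteins and flatter the KD, but low density limits this, and even a severalfold error would not change our decision.

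We can best explain the pattern as direct, selective NGF binding with an apparent KD near 15 nM, which justifies neuronal work. Next we would give NGF-dependent sensory or sympathetic neurons submaximal NGF, with and without roughly 10–300 nM glycoprotein, including glycoprotein alone. TrkA phosphorylation and neurite growth will tell us whether binding inhibits, enhances or leaves NGF activity unchanged.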